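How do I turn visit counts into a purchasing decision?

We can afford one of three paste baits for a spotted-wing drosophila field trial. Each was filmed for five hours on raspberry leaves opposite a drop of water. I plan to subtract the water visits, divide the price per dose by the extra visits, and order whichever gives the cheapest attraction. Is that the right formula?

Your pastes were all scored against water. Flies can favour even nutrient-free agar over water severalfold, so your cheapest "attraction" might just be a moist lump. Before ordering, run each paste directly against an equal volume of plain agar, trying 1–2% and checking that it lasts five hours. Add agar-versus-water arenas to measure the blank's own draw, since its size is uncertain. Calculate bait-to-agar ratios with confidence intervals across arenas, without pooling blanks. Shortlist pastes that clearly exceed one, test those head to head, and then weigh price.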